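To learn where a vanishing protein is destroyed, biologists block lysosomal digestion with bafilomycin and see where it collects. After long treatment, a Golgi protein bound for lysosomes can collect in the Golgi instead, probably because the same acid pump works there. Delivery is then underestimated. A blocker left to act on neighbouring compartments can change the traffic it was meant to reveal.

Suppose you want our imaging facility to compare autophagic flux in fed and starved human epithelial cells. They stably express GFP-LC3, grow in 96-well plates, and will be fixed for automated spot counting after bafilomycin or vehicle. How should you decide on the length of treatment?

Your assay also attributes everything the drug changes to lysosomes. Other compartments will be exposed too, and the reporter can label structures besides autophagosomes. Any such additions would inflate flux, whereas the Golgi experiment understates its answer. Concanamycin, a related inhibitor, eventually alters counts in amoebae lacking autophagy, which is reason to check your cells.

Please bring a matched line that cannot make autophagosomes, such as an ATG7 knockout, expressing the same reporter. Pilot both lines, fed and starved, with drug and vehicle at several times. Confirm lysosomal neutralization in parallel wells. Treat at least until normal cells reliably accumulate spots, but stop before the knockout's drug and vehicle counts separate, even if accumulation is submaximal. If no time satisfies both limits in both media, change the dose or inhibitor.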